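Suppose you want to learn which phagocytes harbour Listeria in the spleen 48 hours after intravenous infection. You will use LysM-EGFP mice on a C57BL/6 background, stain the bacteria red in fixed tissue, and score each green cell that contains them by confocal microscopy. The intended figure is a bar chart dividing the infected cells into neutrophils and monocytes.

**1. Can you score bright host cells as neutrophils and dimmer ones as monocytes?**

No. That rule describes the uninfected spleen, where neutrophils are bright and monocytes intermediate. Once systemic Listeria infection is established, as it is at 48 hours, the two carry such similar amounts of EGFP that intensity cannot distinguish them. A cutoff would still produce two bars, but bacteria living in monocytes could be credited to neutrophils, and the reverse. A host cell recognised only by its green signal should be called a myelomonocytic cell, a name that covers both.

**2. How would you find out whether intensity is usable in your particular experiment?**

Take spleens from about three uninfected mice and three infected at your dose and harvested at 48 hours. Prepare cell suspensions and stain for viability, CD11b, Ly6C and Ly6G. Choose clone 1A8 for Ly6G, since the anti-Gr-1 clone RB6-8C5 binds both subsets and could inflate the apparent overlap.

Among live CD11b-positive cells, define neutrophils as Ly6G-positive and Ly6C-intermediate, and inflammatory monocytes as Ly6G-negative and Ly6C-high. Leave EGFP out of these gates, or you will be assuming the answer. Then overlay the subsets' EGFP histograms, collected at the same settings with no saturation. Only if they separate in both groups should you choose a cutoff for your condition, which you must then confirm on the confocal.

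**3. Given the expected overlap, what should the chart show?**

With only the green and red channels, it should show one category, infected myelomonocytic cells. That is accurate, although it leaves each subset's share unknown. Antibody depletion is a poor way to recover those shares, because it raises bacterial load roughly 30- to 1,000-fold and so alters the infection being measured. Since the shares are the purpose of this experiment, add Ly6G and Ly6C stains to the tissue and assign each host cell by those markers.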